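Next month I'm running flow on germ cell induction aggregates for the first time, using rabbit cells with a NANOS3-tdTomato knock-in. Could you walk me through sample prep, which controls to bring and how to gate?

Run live, unfixed cells with DAPI, and book a cytometer with a 561 nm laser and roughly a 585/15 filter.

Pool 8 to 12 aggregates per sample, wash in PBS and digest in 0.25% trypsin/EDTA for 10 to 15 minutes at 37°C, pipetting every five minutes. Accutase is gentler if you are also staining surface markers. Quench with serum, spin at 300 g for five minutes and resuspend in 300 µl PBS with 2% FBS and 0.1 to 1 µg/ml DAPI. Strain through 35 to 40 µm mesh, keep on ice and run within an hour.

Bring these controls:

- Identically induced parental aggregates set the negative gate.
- Undifferentiated reporter cells reveal baseline expression.
- Reporter aggregates without BMP4 show what adding it changes, but don't set gates on them. If your preinduction includes BMP4 and a WNT agonist, they may induce as well as your main condition, or better in some lines.
- A partly heat-killed sample and any tdTomato-expressing line set the viability gate, voltages and compensation.

Gate cells on FSC/SSC, singlets on FSC-A/FSC-H, then DAPI negatives. Plot tdTomato against an empty green channel, where autofluorescence runs diagonally and true positives rise in tdTomato alone. Allow about 0.1% of parental cells in the gate and collect at least 10,000 live singlets.

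Practise the dissociation on spare aggregates, adding DNase I if they turn stringy, and confirm your first positives by SOX17/TFAP2C staining or sorting for qPCR.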